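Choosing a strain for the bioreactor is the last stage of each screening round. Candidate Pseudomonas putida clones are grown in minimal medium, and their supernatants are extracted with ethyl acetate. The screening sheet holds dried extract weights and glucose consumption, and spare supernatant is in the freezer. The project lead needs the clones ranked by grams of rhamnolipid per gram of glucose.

Most people would start by dividing extract weight by glucose consumed. That may rank extraction losses instead of clones, because half the product or more can go missing when an interphase forms between the liquids.

1. Assay thawed supernatant by HPLC. Concentration times volume gives the starting mass, S.
2. Titrate to pH 3.0 with HCl, returning with NaOH if necessary. This matters most, since straying far in either direction builds interphase.
3. Shake five volumes with one of ethyl acetate for 30 minutes at room temperature and about 250 rpm, then centrifuge to separate them.
4. Measure each phase's volume, because some solvent dissolves, and assay both for aqueous mass A and organic mass O.
5. Compare recovery, O/S, with removal, (S − A)/S. Removal can exceed 98% despite poor recovery, so retain any interphase.
6. For new clones, check pH 2, 3, 4 and 5 in triplicate, because support for pH 3 is narrow. Adopt the highest recovery and sharpest boundary.
7. Rank by supernatant titre divided by glucose consumed per litre. Trust weights only where recoveries are high and similar.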